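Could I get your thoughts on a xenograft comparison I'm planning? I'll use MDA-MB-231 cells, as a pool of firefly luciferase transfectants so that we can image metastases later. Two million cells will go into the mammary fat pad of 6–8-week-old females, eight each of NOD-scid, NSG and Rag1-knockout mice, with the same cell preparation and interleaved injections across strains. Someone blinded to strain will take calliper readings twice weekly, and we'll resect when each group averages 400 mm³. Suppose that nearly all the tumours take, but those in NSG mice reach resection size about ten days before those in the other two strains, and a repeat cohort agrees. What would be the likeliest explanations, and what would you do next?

My first reading is that residual innate immunity, especially NK cells, slows the tumours in the other two strains. All three lack functional T and B cells, but Rag1 knockouts retain active NK cells and NOD-scid mice keep reduced NK activity. NSG mice lack the common gamma chain and have essentially none. Fewer injected cells being killed early, or less restraint afterwards, could each give a ten-day lead.

What could undo that? Luciferase is a foreign protein, but rejecting it depends mainly on T cells, which these mice lack. The pool will contain faster and slower clones, but every strain receives the same mixture, and callipers don't depend on reporter expression. Genetic background could affect the Rag1 comparison, but NSG and NOD-scid share the NOD background. Interleaving, blinding and a repeat cohort make handling or chance unlikely explanations.

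Next I'd compare the growth curves, since a delay followed by parallel slopes suggests early cell loss, whereas different slopes suggest continuing restraint. Imaging during the first week would help separate these. Then I'd deplete NK cells in NOD-scid mice with anti-asialo-GM1, alongside control antibody and treated NSG groups, and confirm depletion by flow cytometry. Closing the gap would implicate NK cells, while a remaining gap would point to other gamma-chain-dependent effects.

The straightforward reading holds: NSG mice are the more permissive host, most likely because they lack NK cells.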